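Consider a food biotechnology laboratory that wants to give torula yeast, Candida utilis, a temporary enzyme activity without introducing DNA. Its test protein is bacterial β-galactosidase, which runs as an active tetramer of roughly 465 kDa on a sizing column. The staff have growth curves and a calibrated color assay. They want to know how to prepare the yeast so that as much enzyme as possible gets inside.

Most people would begin by digesting the cell wall. With the cell-penetrating peptide Xfect, that effort brings no established advantage. Intact C. utilis and Saccharomyces cerevisiae take in about as much of this enzyme as their delicate spheroplasts do, although its route through the wall is unknown.

The liquid around the cells matters much more. Grow the yeast in YPD to an OD600 under 1, then transfer them to 10 mM MES at pH 6.0, without salt, at about 4 × 10⁷ cells per mL. This pairing of buffer and young cells can more than double activity in C. utilis relative to the usual PBS protocol. Preincubate 4–5 µg of enzyme with Xfect for half an hour at room temperature, apply it for an hour, and wash with PBS.

Because adsorbed enzyme can mimic uptake, trypsinize and wash the cells before lysis, and compare them with cells given protein alone. Few strains have been characterized, so try both buffers at early and mid-log phase, with free enzyme controls to reveal direct buffer effects.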